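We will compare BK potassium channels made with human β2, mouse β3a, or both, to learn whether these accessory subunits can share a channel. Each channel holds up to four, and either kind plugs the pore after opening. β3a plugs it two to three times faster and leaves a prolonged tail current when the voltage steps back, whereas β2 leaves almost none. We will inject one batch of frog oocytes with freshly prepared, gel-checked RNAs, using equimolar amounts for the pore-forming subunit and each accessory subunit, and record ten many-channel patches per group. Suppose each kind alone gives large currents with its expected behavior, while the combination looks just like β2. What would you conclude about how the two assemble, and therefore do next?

A β2-like current might suggest that the subunits refuse to share a channel. However, separate β2 and β3a channels would add their currents in a large patch, leaving a fast component and a prolonged tail. Segregation alone therefore cannot explain the disappearance of β3a behavior.

Mixed channels could conceal β3a if β2 always won the race to the pore, but the rates point the other way. Taking β3a as 2.5 times faster, one β3a competing with three β2 subunits would plug first in 2.5 out of 5.5 openings, or about 45 percent. With two of each, that becomes about 70 percent. During a long pulse, β3a might unbind and be replaced by β2, eroding the tail, but the initial block should still be faster. Unchanged onset and tails together suggest that little functional β3a is present in the surface channels.

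The RNAs are equal only at injection. Over the following days, they are translated and degraded at their own rates, and their proteins fold, compete for sites and turn over differently. Bad RNA or poor oocytes are unlikely, given the gel and the normal currents with each subunit alone. Those controls, however, show only that β3a can occupy channels without a competitor. Each pore-forming subunit provides one site, so if accessory proteins are in excess, either could fill the sites alone while the more abundant or better-binding one takes nearly all of them together. Ten patches from the same mixture would simply share that imbalance.

The most likely reading is that β2 outcompeted β3a, leaving it unresolved whether they can share a channel. Confidence in that is fairly high, although the cause of the imbalance is unknown. Next, hold the other RNAs constant and reduce β2 roughly threefold, tenfold and thirtyfold until both behaviors appear. At that ratio, record single channels over repeated pulses, since one channel switching between β2-like closures and β3a-like prolonged tails would demonstrate shared assembly.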